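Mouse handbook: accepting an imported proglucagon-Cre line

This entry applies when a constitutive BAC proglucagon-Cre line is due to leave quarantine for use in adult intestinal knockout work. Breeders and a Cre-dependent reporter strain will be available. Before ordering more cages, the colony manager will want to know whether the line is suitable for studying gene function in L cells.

A quick newborn or epithelium-only check overstates specificity, because this driver also labels GLP-1-negative villus stroma after birth.

1. Cross to the Cre-dependent reporter, since direct promoter reporters miss these cells.
2. Collect duodenum at the phenotyping age, including Cre-negative reporter littermates to establish Cre dependence.
3. Co-stain the reporter with GLP-1 to identify L cells. Separate vimentin and α-smooth muscle actin co-stains help, though each marks only some labelled stroma.
4. Score the lamina propria separately, because the extra cells lie there.
5. Record on the colony sheet that L-cell attribution requires independent evidence, since stroma risks deletion too.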